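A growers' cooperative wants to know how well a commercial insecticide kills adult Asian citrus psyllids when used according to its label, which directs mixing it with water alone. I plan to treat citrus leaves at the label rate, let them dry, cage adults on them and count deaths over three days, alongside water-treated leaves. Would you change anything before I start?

Go ahead as planned, mixing the product with water alone and using water-treated controls.

Contact assays can mislead when an unformulated lipophilic compound is applied without surfactant. VU041, for example, can look inactive against these psyllids until 0.01% Tween-80 is included. Your question, however, is how a finished product performs as its label directs. Such products usually contain adjuvants already, and adding surfactant would give you a result for a different treatment from the one the growers are asking about.

Use the same water source and similar leaves for both groups, dry them for the same time, and assign adults at random. Ten adults per cage, with replicate cages in each of three cohorts, is a reasonable layout. Count intoxicated and dead insects separately at 24, 48 and 72 hours so that slow action is visible.

Expect fewer than 10% of controls to die. Calculate corrected mortality as (T − C)/(1 − C), with T and C the treated and control proportions dead, and report it as the product's performance at the label rate in water.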